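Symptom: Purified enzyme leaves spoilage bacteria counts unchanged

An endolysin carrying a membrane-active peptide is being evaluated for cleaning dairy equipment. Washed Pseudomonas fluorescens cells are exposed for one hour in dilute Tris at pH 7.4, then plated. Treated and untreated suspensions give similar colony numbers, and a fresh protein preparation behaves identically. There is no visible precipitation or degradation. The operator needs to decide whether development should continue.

Possible cause: The assay liquid may be hiding activity, even without salt. Changing the buffer compound at constant pH, or making Tris slightly more alkaline, can reveal several logs of killing, sometimes only after hours. Fresh protein in the original buffer tests neither possibility.

Action: Prepare four suspensions near a million CFU/mL, using 20 mM Tris and 20 mM HEPES at both pH 7.4 and 8.0. Choose a temperature the strain tolerates and adjust pH there, since Tris drops about 0.03 units per degree Celsius of warming. Give half of each suspension enzyme and half an equal volume of storage buffer. Neutralize and plate samples at 0, 1, 3, 6 and 12 hours.

Interpretation: Compute log10(control CFU/treated CFU) for every pair, excluding those whose controls die and using the detection limit for empty plates. Verify any reduction of one log or more with three independent cultures. Evidence for buffer preferences is limited, so let your own counts choose. Stop development if everything stays negative. Otherwise, call the enzyme conditionally active and test it with realistic milk residue, salts, temperature and contact time.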